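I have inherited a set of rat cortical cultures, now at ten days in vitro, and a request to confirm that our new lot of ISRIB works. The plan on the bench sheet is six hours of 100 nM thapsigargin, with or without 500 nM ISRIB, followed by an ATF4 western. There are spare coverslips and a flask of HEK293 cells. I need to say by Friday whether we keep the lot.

ATF4 can stay almost fully induced in stressed cortical neurons even while ISRIB is partly restoring their protein synthesis. If I follow the bench sheet, I could reject a good lot because of a dark band.

I'll test the vial on the HEK293 cells at the same doses, since active ISRIB should block ATF4 there. For the neurons, I'll add a vehicle group and a group with thapsigargin plus 2 µM GSK2606414. That PERK inhibitor should remove most of the band, showing that it can be suppressed.

The coverslips will tell me whether ISRIB acts in the neurons themselves. At five hours, I'll give them 50 µM homopropargylglycine in methionine-free medium for 30 minutes, with a cycloheximide control, and measure the click signal in MAP2-positive cells. For both readouts, the fraction reversed is (thapsigargin − thapsigargin with drug)/(thapsigargin − vehicle).

Labs disagree about this neuronal behavior, so I need to see what ours do. If HEK293 ATF4 drops and neuronal translation rises, we keep the lot.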